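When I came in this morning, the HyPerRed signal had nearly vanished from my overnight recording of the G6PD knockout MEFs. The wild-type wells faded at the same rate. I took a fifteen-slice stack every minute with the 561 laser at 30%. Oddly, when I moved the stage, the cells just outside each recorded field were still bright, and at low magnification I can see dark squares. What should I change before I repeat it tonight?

Cut the light dose sharply, because this is photobleaching. The dark squares are your scanned fields, and the bright cells beside them show that the sensor survives the night when it isn't illuminated. Fifteen slices a minute comes to 10,800 exposures in twelve hours.

Tonight, take one plane every five to ten minutes with hardware autofocus, or three slices if you have no focus lock. MEFs are flat enough that a whole-cell measurement rarely needs more. Start the 561 laser at 2 to 5%, then recover signal by opening the pinhole to 2 or 3 Airy units and raising the gain. Scan at 512 by 512 with little or no averaging, or use 2 by 2 binning on a camera system. Together, these changes should cut the dose at least a hundredfold. If you need fast kinetics after adding something, image every 30 seconds for ten minutes, then slow down.

Test this on a spare field this afternoon by delivering the whole night's exposures in quick succession, which is about 145 frames for one plane every five minutes over twelve hours. Aim for less than 5 to 10% loss. Then add 100 µM peroxide to that spare well to confirm that you can see a rise without saturating the detector. If it still bleaches, go to fifteen-minute intervals or use a widefield system with a dim LED and a sensitive camera.

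Use fresh wells if possible, since that much light generates oxidants, and G6PD knockouts are less able to cope with them. In each well, also mark a field to image only at the beginning and end. If it matches the recorded fields in brightness and cell shape tomorrow, your settings were gentle enough.

I wouldn't try to rescue last night's data with a bleach correction. HyPerRed has only one channel, so you can't reliably separate that much fading from a real change in peroxide.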